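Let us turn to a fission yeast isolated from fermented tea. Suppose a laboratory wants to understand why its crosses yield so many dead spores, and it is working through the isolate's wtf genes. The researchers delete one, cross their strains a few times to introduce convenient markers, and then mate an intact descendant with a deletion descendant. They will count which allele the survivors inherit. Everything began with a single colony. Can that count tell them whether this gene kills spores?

It can, provided they know what else the parents carry. While they were moving markers around, gene conversion could have copied part of the driver into a related gene. That paralog may now make a matching antidote and rescue any spore that inherits it. Imagine a driver that kills every unprotected spore. Alone, it reaches all survivors. With a fully effective, unlinked suppressor in one parent, it reaches about two thirds. With the suppressor in both, it reaches half and looks harmless.

So here is what you do before mating. Rank this isolate's paralogs by protein similarity to the poison, putting close antidote-only genes first. Amplify them and the target locus from both actual parents with primers in unique flanking DNA, and Sanger-sequence each whole gene. Align them against the original isolate, each other and the driver. Look for copied stretches, particularly in the last exon, and count the repeats.

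Direct laboratory evidence for such events is slight, and resemblance does not prove rescue. Delete a suspect in both parents and see whether drive increases. Remember also that this screen cannot find unrelated suppressors.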